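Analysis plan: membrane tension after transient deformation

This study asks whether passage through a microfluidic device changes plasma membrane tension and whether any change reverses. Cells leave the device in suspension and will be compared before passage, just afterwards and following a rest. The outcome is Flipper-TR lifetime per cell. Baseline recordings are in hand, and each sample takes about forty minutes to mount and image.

Lifetime differences can survive paraformaldehyde when cells are labelled alive and fixed before they relax. Since live acquisition would allow recovery, prestained aliquots will be fixed at each sampling point, with the post-passage aliquot fixed immediately. All will receive 4% paraformaldehyde for 15 minutes at room temperature.

Effects will be expressed relative to fixed untreated cells, without conversion to absolute tension. As supporting evidence is narrow, identically fixed hypoosmotic cells must read above isotonic controls. Failing that, a null result will be classed as uninterpretable and the experiment repeated with earlier fixation.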